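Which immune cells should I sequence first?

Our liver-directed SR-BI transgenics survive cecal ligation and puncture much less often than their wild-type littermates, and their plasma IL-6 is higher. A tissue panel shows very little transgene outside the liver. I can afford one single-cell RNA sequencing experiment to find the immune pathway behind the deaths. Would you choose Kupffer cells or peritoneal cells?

Hold off on choosing until you know whether the deaths have an endocrine cause. Mouse adrenals get their stored cholesterol from HDL. An SR-BI-rich liver can leave them almost devoid of lipid before surgery, whatever your tissue panel shows. Too little corticosterone during sepsis could then raise mortality and alter inflammatory genes in either cell population, giving you a convincing but secondary pathway.

Stain resting adrenals with Oil Red O, and compare corticosterone between genotypes 24 hours into sepsis. The evidence is limited and lines differ, so you need your own measurements.

Next, repeat the survival experiment with four arms, giving each genotype either vehicle or methylprednisolone plus fludrocortisone. Ask whether treated transgenics outlive vehicle transgenics. Merely matching treated wild-types is insufficient, because steroids can worsen survival in those animals.

If rescue accompanies low lipid and corticosterone, spend your budget on cells from all four arms and look for genotype differences that persist under replacement. If corticosterone is normal and rescue fails, a direct immune mechanism becomes a better bet.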